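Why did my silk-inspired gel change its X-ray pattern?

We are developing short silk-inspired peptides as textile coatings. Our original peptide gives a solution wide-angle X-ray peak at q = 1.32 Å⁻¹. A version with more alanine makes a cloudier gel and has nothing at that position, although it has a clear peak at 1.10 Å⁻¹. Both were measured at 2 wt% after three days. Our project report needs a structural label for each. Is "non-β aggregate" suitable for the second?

That label could be wrong, because β-sheet fibrils can lack the usual strand reflection in solution.

Using d = 2π/q, your spacings are 4.8 and 5.7 Å. Reflections depend on the entire lattice, so obliquely packed strands can remain 4.8 Å apart without giving a peak there. Your 5.7 Å spacing could be the distance between stacked sheets. The familiar range is 8–12 Å, but small side chains such as alanine allow closer stacking.

The deciding measurement is amide I infrared spectroscopy. Remove trifluoroacetate and prepare the gel in D₂O at 2 wt%, with the same acidity, counterion and three-day aging as the X-ray sample. A strong, narrow band near 1620 cm⁻¹ supports β-sheets. Then check for fibrils by cryo-electron microscopy and small-angle scattering.

If you find both the band and fibrils, use "differently packed β-sheet fibrils." Keep the stacking assignment tentative, since testing it requires diffraction from aligned samples. If the band is missing, consider other conformations. For now, report changed packing that does not exclude β-sheets.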